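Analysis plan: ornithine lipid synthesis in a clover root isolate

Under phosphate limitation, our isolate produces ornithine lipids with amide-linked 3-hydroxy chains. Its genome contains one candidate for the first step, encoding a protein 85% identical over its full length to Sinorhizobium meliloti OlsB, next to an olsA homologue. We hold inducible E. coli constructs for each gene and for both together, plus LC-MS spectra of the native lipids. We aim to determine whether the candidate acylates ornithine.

We will express the candidate in living E. coli and analyse cellular lipids. That screen can miss adenylating enzymes such as GH3-like proteins, which use free fatty acid and are better tested first in lysate with ATP, magnesium, amino acid and both plain and hydroxy acids. Our candidate, however, is a close OlsB homologue. OlsB takes its chain from 3-hydroxyacyl-ACP, which growing E. coli supplies through fatty acid synthesis, so the ordinary screen is appropriate.

1. We will grow three independent cultures of each construct and an empty-vector control under identical conditions, induce during exponential growth, and check expression by SDS-PAGE.
2. We will harvest equal amounts of biomass, wash the pellets and perform Bligh–Dyer extractions. An extraction blank will reveal contamination, and lipids from the phosphate-limited isolate will serve as the positive reference.
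3. We will analyse the organic phases by LC-MS in both polarities. The monoacyl product's neutral mass equals that of the corresponding hydroxy fatty acid plus ornithine minus 18.011. For a 3-hydroxypalmitoyl chain, the targets are [M−H]⁻ 385.307 and [M+H]⁺ 387.322. We will include other chain lengths and unsaturated forms, because the host's acyl pool may differ from the isolate's.
4. We will also search for diacylated products, since host enzymes may add a second chain. Fragment spectra will be compared with the native reference to confirm the ornithine head group.
5. We will assign activity if products occur reproducibly with the candidate and are absent from the vector control and blank. Coexpression with the olsA homologue should favour mature lipid.
6. Where feasible, we will delete and complement the gene in the isolate, then repeat the lipid analysis under phosphate limitation.

If no product appears, we will check protein solubility, ornithine supply and extraction recovery before drawing a conclusion about function.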